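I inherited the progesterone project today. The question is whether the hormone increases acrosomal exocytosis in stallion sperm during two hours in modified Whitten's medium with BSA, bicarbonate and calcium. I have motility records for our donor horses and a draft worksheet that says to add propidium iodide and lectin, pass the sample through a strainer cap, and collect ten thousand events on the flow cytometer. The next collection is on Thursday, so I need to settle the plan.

The strainer worries me. Swimmers agglutinate under these conditions, so the mesh would catch live sperm and let dead ones through. Skipping it would only leave the scatter gate to do the same thing. I could lose 20–30 points of apparent viability and overcount reacted cells. If progesterone changes motility, the error could even pass for a hormone effect.

My revised worksheet starts with total motility on its own aliquot. The cytometry sample gets 30 minutes with an amine-reactive fixable viability dye, then paraformaldehyde to 2%. With membrane status locked in, I can safely wash and pull the clumps apart using 1% Triton X-100 for 10 minutes. I will wash that out, resuspend in Accumax, and allow 10 minutes with FITC-PSA before adding more Accumax and running. These cells are permeabilized, so weak PSA staining marks reaction.

My acceptance test is intact percentage minus motile percentage in the vehicle tubes. Anything much below minus four sends me to the microscope. A high gated fraction will not reassure me, since a whole clump counts as one event.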